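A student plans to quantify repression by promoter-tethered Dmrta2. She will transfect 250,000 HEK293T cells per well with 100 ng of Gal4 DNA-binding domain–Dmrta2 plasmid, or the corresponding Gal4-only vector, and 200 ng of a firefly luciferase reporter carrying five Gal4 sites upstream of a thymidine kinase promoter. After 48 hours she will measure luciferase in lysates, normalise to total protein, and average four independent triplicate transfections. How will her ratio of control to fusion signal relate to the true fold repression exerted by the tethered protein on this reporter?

Her ratio should approximate the true fold repression, so a fusion signal one fifth of the control means roughly fivefold repression.

Both groups share the reporter, DNA dose and Gal4 domain. Protein normalisation corrects for the amount of lysate, and independent repeats average out random transfection differences.

Sequestration of general transcription factors would inflate the ratio, but the fusion would have to deplete them appreciably throughout the nucleus. That is mainly a problem with strong activation domains at high doses. Here, 100 ng is a routine dose, and five Gal4 sites concentrate the repressor at the promoter, so nonspecific inhibition is unlikely to account for much of a severalfold effect.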